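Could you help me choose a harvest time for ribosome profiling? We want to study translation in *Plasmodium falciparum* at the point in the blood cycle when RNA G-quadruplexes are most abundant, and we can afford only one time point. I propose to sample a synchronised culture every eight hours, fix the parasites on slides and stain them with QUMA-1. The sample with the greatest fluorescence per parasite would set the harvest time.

First establish what makes the peak, because you could end up selecting for DNA replication. In saponin-released, air-dried, fixed *P. falciparum*, much of this dye's signal looks nuclear and is DNase-sensitive, so overall brightness overstates RNA. The evidence is limited and qualitative, with no correction factor, and you should check your own preparation as follows.

At every time point, incubate three fixed, permeabilised slides for 1 h at 37°C. Use DNase at 0.12 U/µl on the first, 5 U RNase A and 20 U RNase T1 on the second, and plain buffer on the third. Give three 5 min PBS washes, including 1 µM QUMA-1 and 2 µg/ml DAPI in the last, and rinse with RNase-free water. Confirm DNA digestion by DAPI, then image matched stages at constant settings.

Rank the time points only by signal that disappears with RNase and persists after DNase. This is candidate quadruplex signal, since digestion does not prove structure. If it is too faint to rank, don't conclude that quadruplexes are absent, but don't let the dye choose your harvest.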